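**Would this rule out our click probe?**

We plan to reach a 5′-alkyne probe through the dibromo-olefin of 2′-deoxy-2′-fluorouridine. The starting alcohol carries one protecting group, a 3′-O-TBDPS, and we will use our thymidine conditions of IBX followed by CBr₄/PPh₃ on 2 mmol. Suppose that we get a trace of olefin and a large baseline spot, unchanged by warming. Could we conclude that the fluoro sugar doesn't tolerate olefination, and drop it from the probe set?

**Best answer**

Your inference assumes that the intermediate stays available for the second step, as it does in the compound the method came from. Yet a small substitution can refold a molecule, bringing a newly made reactive group within reach of an unmasked neighbour. If those two combine, the next reagent has little to work on, and a perfectly good reaction looks impossible.

Here the new group is the 5′-aldehyde and the neighbour is uracil. The fluorine favours a C3′-endo sugar, which may put them close enough to react. That explanation is unproven, and your baseline spot wouldn't establish it. But the outcome you describe is what this uridine gives with a bare base, so you would be abandoning a probe whose precursor can be made.

You could conclude only that the unprotected route fails. With N3 benzoylated, the same two steps give about 50–55%. Mask the 5′-hydroxyl with dimethoxytrityl, then use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours. Remove the trityl with 3% trichloroacetic acid and triethylsilane, confirm that the imide NH signal is gone, and repeat your oxidation and olefination on that alcohol.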